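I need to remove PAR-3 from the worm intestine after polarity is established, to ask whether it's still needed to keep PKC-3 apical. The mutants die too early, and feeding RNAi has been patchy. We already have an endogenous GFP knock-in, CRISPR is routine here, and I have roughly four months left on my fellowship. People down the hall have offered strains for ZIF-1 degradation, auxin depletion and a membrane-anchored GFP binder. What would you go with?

I'd go with auxin, adding a degron to your existing GFP knock-in and expressing TIR1 in the intestine. Your question depends on removing PAR-3 after polarization, and auxin lets you choose the moment. Allow four to six weeks for the edit and crosses, including a red PKC-3 reporter.

This week, check that PAR-3::GFP is still detectable in the intestine at your intended stage, and that the tag labels the relevant isoforms. Also ask which TIR1 your neighbors have. I'd prefer TIR1(F79G) with 5-Ph-IAA because it causes much less degradation without ligand. Start with synchronized L1s on about 50 µM in plates, or 1 mM ordinary auxin for standard TIR1. If you need embryos, the eggshell limits uptake, so pilot the more permeable 5-Ph-IAA-AM.

Image at 0, 1, 2, 4 and 24 hours, aiming for 15 to 20 animals per condition in three independent runs. Measure PAR-3 loss and the apical to cytoplasmic PKC-3 ratio in the same cells. Include vehicle-treated animals and ligand-treated animals lacking the degron, and keep gut granules out of your measurements because they autofluoresce. Early PKC-3 loss would support a maintenance role, while persistence is convincing only if PAR-3 is thoroughly depleted and you have followed the gut through some growth.

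Start the ZIF-1 cross in parallel as insurance, provided it is the GFP nanobody fusion, which works on your allele as it stands. The ordinary version needs a ZF1 tag. The catch is timing, since the common elt-2 driver comes on before the intestine polarizes. If their strain has a later or inducible driver, and you can see PKC-3 become apical before PAR-3 disappears, it could become your quickest route. Switch to it if you have no working degron allele by week six.

I'd skip the membrane-anchored binder. It relocates PAR-3 and could drag PKC-3 along, so it is better for asking whether PAR-3 is sufficient to recruit it.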